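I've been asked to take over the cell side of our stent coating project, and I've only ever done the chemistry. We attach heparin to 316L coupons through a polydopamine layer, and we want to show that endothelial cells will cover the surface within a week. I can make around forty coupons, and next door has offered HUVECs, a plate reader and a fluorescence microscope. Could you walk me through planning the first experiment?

Compare bare steel, polydopamine alone and polydopamine with heparin at days 1, 3 and 7. Triplicates take 27 coupons, leaving spares for practice and cell-free staining controls.

Ask next door for culture training and HUVECs below passage 6. Soak coupons in 70% ethanol for 30 minutes, rinse thoroughly and seed 15,000 cells/cm² in endothelial growth medium, with gelatin-coated wells as a positive control. Move coupons to fresh wells the next day and feed every two days.

Make microscopy your main readout, since plate assays don't show coverage and polydopamine can skew them. Fix in 4% paraformaldehyde, permeabilise, stain with phalloidin and DAPI, and image with cells facing the objective. Measure percentage coverage in five preset fields per coupon, aiming for about 90%. Add VE-cadherin staining at day 7 to show junctions.

Heavy polydopamine alone can aid attachment yet slow division, though results differ between labs. If those coupons lag, check nuclear counts over time against bare steel and try a shorter coating.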